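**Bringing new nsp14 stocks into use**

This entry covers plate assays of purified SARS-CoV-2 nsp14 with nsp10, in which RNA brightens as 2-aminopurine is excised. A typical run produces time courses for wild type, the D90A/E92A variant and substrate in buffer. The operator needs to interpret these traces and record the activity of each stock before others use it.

1. Measure D90A/E92A against enzyme-free substrate, because labs disagree about whether it is completely inactive.
2. Continue well after wild type finishes, since a lag can conceal slow cleavage.
3. Before attributing a rise to RNase, test every separately purified subunit individually, then paired, at unchanged concentrations. Similar activity from one component suggests contamination. Dependence on pairing favors intrinsic catalysis but leaves wild-type carryover possible.
4. Cross-check your stock by FRET or gel, because these can read negative and the discrepancy remains unexplained.
5. Record "detected" or "not detected" with conditions and detection limit, since no standard residual percentage exists.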